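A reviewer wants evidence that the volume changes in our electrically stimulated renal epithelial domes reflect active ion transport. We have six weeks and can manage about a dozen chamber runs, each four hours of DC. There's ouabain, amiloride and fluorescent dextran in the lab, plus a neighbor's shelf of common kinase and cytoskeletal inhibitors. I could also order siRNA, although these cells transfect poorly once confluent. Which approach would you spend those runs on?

I'd spend the runs on ouabain and amiloride, with migration stalled and dextran as a barrier check. DC fields make the sheet migrate, which can deflate domes that would otherwise swell, probably by breaking their rims. Ouabain tests dependence on the sodium pump directly. Cytoskeletal inhibitors change mechanics, and patchy siRNA knockdown would leave a negative result uninterpretable.

1. Use the first week to find doses in ordinary dishes. Try 0.1 to 10 µM ouabain for dog, pig or human cells, or roughly 0.1 to 1 mM for rodent cells. Choose the lowest dose that stops spontaneous dome growth while preserving viability and the barrier for five hours.
2. Spend two runs tracking migration with and without the PI3K inhibitor LY294002, preincubated for an hour and kept in the perfusate. Start near 25 µM, since 50 µM can reverse migration. If the untreated sheet moves, use the stalling dose in every arm.
3. Give three runs to vehicle and three to ouabain, pairing them by culture batch. Pretreat for 30 to 60 minutes and keep the drug in the perfusate. The pump is basolateral, so access may be slow on solid substrates and pretreatment may need extending.
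4. Give three runs to 10 µM amiloride, using those same batches, and keep one spare. This dose mainly targets ENaC, which some renal lines barely express. If it does nothing in the pilot, consider ordering bumetanide and using 10 to 50 µM to test chloride secretion instead.
5. Keep matched unstimulated dishes for every treatment, so you can separate a blocked field response from ordinary drug-induced deflation. Include LY294002 alone, which may itself affect transport.
6. Add dextran, ideally 4 to 10 kDa at about 0.5 mg/mL, and check by confocal that it stays out of the domes. Include an EGTA-treated dish as a leaky control. Exclusion argues against gross leakage, although it doesn't establish tightness to ions.

Follow the same domes throughout, normalize each to its starting volume, and treat the run as your replicate. Stalling can be uneven, so infer transport only from domes with stationary surroundings and report the rest separately. Record temperature and pH, and finish with a viability stain.

If ouabain suppresses the response in stationary, intact, living domes, you can say that it requires active transport. If the response persists despite effective pump inhibition, consider electro-osmosis and soften the claim. If drug access remains doubtful, measuring ouabain-sensitive voltage across filter-grown monolayers provides supporting evidence without using chamber runs.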